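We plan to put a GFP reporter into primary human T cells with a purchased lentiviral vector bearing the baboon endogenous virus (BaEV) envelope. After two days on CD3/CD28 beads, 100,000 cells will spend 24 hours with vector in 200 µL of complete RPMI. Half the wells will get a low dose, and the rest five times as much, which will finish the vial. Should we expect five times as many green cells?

Resting T cells are notoriously hard to transduce, but yours will have been activated, so I wouldn't worry on that score.

What catches my eye is that you vary the number of particles while leaving them in a liquid designed for feeding cells. Delivery requires encounters at the cell surface to end in entry. Where the surroundings make that inefficient, extra particles face the same poor odds, and dose becomes an expensive way to make progress.

Your particles will be in RPMI, which is nearly as thin as water, at about 0.8 centipoise (cP). With primary NK cells in such medium, five times the vector may only double transduction. I suspect that you will also fall short, and might blame the cells when the medium could be improved.

For NK cells, thickening to 3 cP with methylcellulose raises BaEV reporter transduction roughly five- to eightfold without detectable toxicity. It may prolong contact between vector and receptor, though that is unproven. The evidence in T cells is preliminary, so test it before emptying the vial.

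Make a 3% stock of roughly 56 kDa methylcellulose in basal medium, and calibrate dilutions with a capillary viscometer at 37°C. At your low dose, split each donor's cells between ordinary medium and final viscosities of 2, 3 and 5 cP. You need to bracket the target because the NK benefit falls off on either side. Leave out commercial enhancers, wash with warm medium after 24 hours, and count viable green cells about nine days later. If T cells respond similarly, the wells near 3 cP should give the most.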